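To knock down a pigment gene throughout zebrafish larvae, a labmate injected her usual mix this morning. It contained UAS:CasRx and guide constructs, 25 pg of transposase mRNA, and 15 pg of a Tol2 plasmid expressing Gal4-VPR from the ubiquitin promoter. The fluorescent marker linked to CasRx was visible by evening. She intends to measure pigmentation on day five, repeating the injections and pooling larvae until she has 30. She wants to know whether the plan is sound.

Pooling is unlikely to deliver a meaningful sample. This much Gal4-VPR, expressed continuously throughout the body, is expected to leave almost nothing alive on day five. The few larvae collected over repeated sessions would probably be those making the least driver, so normal pigmentation could wrongly suggest that the guides had failed.

She should substitute QF-VPR and put CasRx under QUAS. The activation domain stays the same, but embryos tolerate it far better when it is joined to QF's DNA-binding domain. She should then titrate the plasmid from 1 to 15 pg with transposase present, following deaths and deformities to day five. Controls receiving transposase alone, or the full mix with a frameshifted driver, will help separate injection damage from effects of expression.

At each dose she must check pigment loss as well as fluorescence, because a tolerated driver level may be too weak for CasRx knockdown. For a dose that works, the number to inject is 30 divided by the healthy, marker-positive fraction of injected embryos, plus some spares.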